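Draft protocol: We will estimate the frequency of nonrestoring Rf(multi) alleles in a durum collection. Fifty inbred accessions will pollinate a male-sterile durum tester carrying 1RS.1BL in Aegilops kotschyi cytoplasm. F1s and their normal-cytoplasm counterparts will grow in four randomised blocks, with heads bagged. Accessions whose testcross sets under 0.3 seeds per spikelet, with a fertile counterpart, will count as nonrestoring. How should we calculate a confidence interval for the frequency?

Comments: Uneven greenhouse conditions are an obvious concern, but the randomised blocks deal with them.

The count itself is less secure, because it treats every failed hybrid as a failed allele. Where a gene is assayed in just one genetic combination, anything else that blocks the trait gets recorded against that gene. A confidence interval describes sampling error and won't cover this bias.

In your design, the fertile counterparts show that sterility requires the alien cytoplasm, but leave the accession's 1BS untested. Any hidden restorers would inflate the frequency.

In bread wheat with this cytoplasm, F1 near-sterility does not demonstrate a weak or missing Rf(multi). Seed set can rebound to the usual 2 or so per spikelet in the first backcross, at an unchanged single dose. That rests on little material and has no established explanation, so durum may or may not do likewise. Find out before calculating anything.

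1. Record low-setting F1s as provisional, and cross them as females to the durum 1RS.1BL maintainer.
2. Select 1B + 1RS.1BL progeny by markers or banding, sowing at least twice as many as you need.
3. Score bagged heads on each plant, alongside a single-dose durum restorer, the tester and normal-cytoplasm controls.
4. Count families that match the single-dose control as restoring. Count others as nonrestoring only after further backcrosses and a second tester agree.
5. Calculate an exact binomial interval from the confirmed calls, and report how far any unresolved accessions could shift it.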